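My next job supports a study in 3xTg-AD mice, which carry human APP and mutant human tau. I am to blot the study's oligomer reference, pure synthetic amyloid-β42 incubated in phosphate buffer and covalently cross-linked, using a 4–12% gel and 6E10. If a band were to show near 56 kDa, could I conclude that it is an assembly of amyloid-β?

The obvious worry is that SDS will pull the assemblies apart, but the cross-links will hold joined subunits together.

What gives me pause is reading identity from one position on a gel. If a sample holds two detectable things of similar mobility, the expected one gets credit for both. Brain lysate from this model invites that error, because mutant human tau mice without human APP can show a 6E10 band around 55 kDa, perhaps tau itself. Such lysates call for a tau-only control.

But that confusion needs a second protein in the tube, and mine contains only synthetic peptide. Nothing in it has been near a mouse. Since the monomer is about 4.5 kDa, a band this high must contain several copies. I will run the usual blot with markers and unincubated peptide, and record any such band as an amyloid-β assembly with an apparent mass of 56 kDa.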